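## Partial hard sweeps get called linked

A sweep classifier trained only on completed sweeps misses most partial hard sweeps, even perfectly centered ones. They are usually called linked, as though selection had acted nearby, so keeping only hard and soft calls discards real targets. Only about one in twenty is called soft, though these can make up a fifth of the few detected.

This happens with a convolutional network reading summary statistics from simulated *Anopheles* populations. Watch for it whenever your classes are just hard, soft, their linked counterparts and neutral, and selected alleles may not have fixed.

One possible explanation is that partial sweeps resemble the flanks of completed ones, with one common haplotype among diverse others. Alternatively, the linked classes may collect any weak or unfamiliar signal.

## Train on nine classes

Add partial hard sweeps, partial soft sweeps and a linked class for each. This can raise detection of partial hard sweeps from about one in five to four in five, while overall accuracy on the original classes stays similar.

A workable setup uses 2,000 simulations per class under your population's inferred history, with your data's missing-site masks and mispolarization rate. Use 11 subwindows, placing sweeps centrally or, for linked classes, in a random flanking subwindow. Draw final partial-sweep frequencies from 0.20 to 0.99, and soft-sweep starting frequencies up to 0.20. Include iHS and SAFE summaries alongside your usual statistics, normalize each across subwindows, and keep related ones adjacent.

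## What the extra classes recover

The gain holds across varied single-population histories. It is smaller for partial soft sweeps, about a quarter of which are still called neutral. Partial hard sweeps remain harder to localize than completed ones, and overall accuracy falls moderately at very low diversity, below the training range.

## Test your classifier on unfinished sweeps

Results differ between labs, so check this in your own setup, especially with another classifier, unphased data or a particular sweep frequency, before interpreting real genomes. Run your classifier on a few hundred centered partial hard sweeps simulated under your population's history at each of several final frequencies, say 0.3, 0.6 and 0.9. Include completed sweeps and neutral windows as controls.

If partial sweeps are often called linked, neutral or soft, retrain with nine classes. Keep the new model if held-out detection improves with little rise in false positives or loss on the original classes.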